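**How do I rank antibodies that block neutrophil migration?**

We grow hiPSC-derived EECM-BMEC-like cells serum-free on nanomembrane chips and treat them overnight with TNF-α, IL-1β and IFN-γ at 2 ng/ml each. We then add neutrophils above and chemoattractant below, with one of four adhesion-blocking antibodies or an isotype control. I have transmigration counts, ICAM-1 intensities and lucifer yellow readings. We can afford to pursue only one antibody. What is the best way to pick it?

**Best answer**

Most people would rank percent inhibition against the isotype control, but that assumes the neutrophils had an endothelium to cross. With this mixture, your cells can be lost at 50 to 100 pg/ml each, and you used 2,000. Holes let neutrophils bypass the endothelium and may flatten the attractant gradient.

Check any saved images for gaps and missing nuclei. Unless they establish coverage, set the ranking aside and test 0, 1, 10, 25, 50 and 100 pg/ml each, keeping the dosing side constant. Inspect entire membranes live by phase contrast before assaying, and log every damaged chip.

Choose a dose with continuous coverage, preserved nuclear counts, ICAM-1 above same-day controls and blank-corrected lucifer yellow permeability near or below 0.6 × 10⁻³ cm/min. Around 10 pg/ml is a likely choice and can send roughly half the neutrophils across, whereas 25 usually disrupts the barrier. That guidance comes from just one line and platform, so confirm it in yours.

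Then repeat the antibody comparison and rank by 100 × (1 − antibody transmigration/isotype transmigration).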